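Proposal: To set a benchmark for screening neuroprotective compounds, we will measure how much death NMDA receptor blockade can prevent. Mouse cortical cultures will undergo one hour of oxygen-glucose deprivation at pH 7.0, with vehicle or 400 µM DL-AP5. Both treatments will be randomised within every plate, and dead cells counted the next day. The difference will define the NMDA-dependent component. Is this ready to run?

Review: Variation in injury between plates is the usual worry, but each plate carries both treatments. My concern is that the benchmark rests on a subtraction with one drug. If a drug suppresses one route to an outcome while encouraging another, the difference understates the first route. In mouse heart cells, ranolazine blocks a current that lengthens each electrical beat, yet the beat gets longer, probably because other currents are affected too.

Your second route is the acid-sensing channel ASIC1a, which contributes to death at this pH. Anything that boosts it could shrink your benchmark and flatter mediocre compounds.

The L-isomer in DL-AP5 does boost it. Like glutamate, NMDA, AMPA and aspartate, it potentiates ASIC1a near pH 7.0, although whether this cancels protection hasn't been shown directly. Please switch to 50 µM pure D-AP5, and match pH within 0.02 units after adding drugs. That alone may not suffice, because even blockers without this direct action can raise extracellular glutamate during deprivation and worsen ASIC-dependent death. Before fixing the benchmark, measure glutamate in the medium and run vehicle and D-AP5, each with and without the ASIC1a inhibitor psalmotoxin-1 at 100 ng/mL.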